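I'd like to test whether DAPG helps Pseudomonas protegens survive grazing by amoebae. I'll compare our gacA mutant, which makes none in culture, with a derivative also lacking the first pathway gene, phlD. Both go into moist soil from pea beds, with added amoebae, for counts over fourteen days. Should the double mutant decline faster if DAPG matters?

You're breaking one link and measuring only survival, which an alternative route could preserve. Aphid weights can likewise hide a plant virus gene's effect, because apparent poisoning with the gene and feeding deterrence without it both stunt growth.

Both your strains retain working PhlABC, which converts phloroglucinol to DAPG. If your soil supplies that intermediate, they might survive equally and make a useful defence look worthless.

A null result with phlD therefore cannot exclude DAPG. Add an in-frame gacA phlA mutant. Test all three on agar with and without 50 µg/mL phloroglucinol, measuring DAPG by HPLC against solvent and cell-free controls. If only the phlA mutant survives worse and cannot make DAPG when fed, external precursor probably supports the defence.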